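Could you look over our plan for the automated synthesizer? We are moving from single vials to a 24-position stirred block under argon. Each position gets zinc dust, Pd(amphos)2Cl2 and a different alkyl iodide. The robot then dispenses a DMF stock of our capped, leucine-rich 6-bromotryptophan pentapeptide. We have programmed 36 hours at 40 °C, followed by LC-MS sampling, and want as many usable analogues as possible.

Reformulate the stock before running the block. Such a hydrophobic peptide may dissolve poorly in DMF alone, risking stalled coupling and heavy debromination in every position. Prepare it in dry, degassed 3:2 DMF/DMSO and confirm that it is clear before dispensing. Keep that ratio in the final reactions, counting all reagent stocks. DMSO helps dissolution, but coupling works better with DMF in excess. The ratio is only a starting point, so first run one iodide in both 3:2 and 3:1, and choose by product and debrominated peak areas rather than bromide consumed.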